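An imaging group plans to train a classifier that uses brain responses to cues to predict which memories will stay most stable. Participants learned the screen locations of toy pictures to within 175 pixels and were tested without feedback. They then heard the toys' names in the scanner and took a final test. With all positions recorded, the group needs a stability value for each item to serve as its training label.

**What does a name probably reactivate?**

It revives the participant's own slightly misplaced location, which forgiving training never corrected.

**Why could baseline-adjusted target error mislabel items?**

Distances omit direction, so a placement that swings around the target can appear unchanged.

**Which label should the group use?**

Use the distance between pre-scan and final placements, sqrt((x2 − x1)² + (y2 − y1)²), omitting likely pre-scan guesses. First confirm that it averages below final target error for most participants, and otherwise use error. Improved prediction is uncertain and stable memories can be wrong, so analyze accuracy alongside it.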